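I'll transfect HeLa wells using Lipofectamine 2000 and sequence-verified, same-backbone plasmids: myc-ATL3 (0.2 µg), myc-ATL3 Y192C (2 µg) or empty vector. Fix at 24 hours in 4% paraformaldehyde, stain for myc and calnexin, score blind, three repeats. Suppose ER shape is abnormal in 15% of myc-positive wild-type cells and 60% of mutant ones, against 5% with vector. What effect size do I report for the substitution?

At face value, Y192C raises the fraction of cells with abnormal ER from 15% to 60%, which is 45 percentage points, or fourfold.

That reading requires the scored cells to contain similar amounts of ATL3, and I am giving the mutant wells ten times as much plasmid. With the same backbone, they will very probably make substantially more protein per cell. Atlastins fuse ER membranes, and overexpressing even the wild type can distort the network, as 15% against 5% with vector already hints. The extra dose pushes in the same direction as the apparent mutation effect and could explain some or all of it.

Scoring only myc-positive cells doesn't fix this, since both dim and bright cells count as positive. Empty vector makes no ATL3, and blinding and repeats leave the imbalance intact. The mutant could conceivably be unstable enough to need tenfold more DNA, but I have no measurement indicating that.

I should titrate both plasmids over the same range, holding total DNA constant with empty vector and using the same amount of Lipofectamine. Then I can measure myc intensity per cell at fixed, unsaturated settings and compare ER scores at matched expression, with each repeat as the unit of replication.

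As designed, the experiment gives no effect size for the substitution. The 45 points combine mutation and dose, so the reportable figure must come from the expression-matched comparison.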